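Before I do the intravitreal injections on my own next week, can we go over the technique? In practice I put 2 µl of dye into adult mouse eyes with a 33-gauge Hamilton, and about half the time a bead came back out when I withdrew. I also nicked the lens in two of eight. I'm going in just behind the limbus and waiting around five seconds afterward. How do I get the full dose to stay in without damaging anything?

Drop to 1 µl and wait 30 to 60 seconds before withdrawing. The mouse vitreous holds only about 5 µl, so 2 µl raises the pressure enough to force fluid back out. Double the concentration if solubility allows.

The lens nicks are most likely down to angle, because the lens fills most of the eye. With the mouse fully anesthetized, apply proparacaine and dilate with tropicamide. Under the microscope, enter 0.5 to 1 mm behind the limbus, avoiding vessels, and aim about 45 degrees backward toward the optic nerve. Advance only about 1 mm, until you see the tip behind the lens. A tubing sleeve on the needle makes a handy depth stop.

Purge any air, brace your hand, and inject over 10 to 20 seconds, ideally with someone else pressing the plunger. Release any pressure on the globe, withdraw slowly along the same track, and apply antibiotic ointment.

If reflux persists, switch to a pulled glass micropipette, which leaves a smaller hole. If you truly need 2 µl, releasing a little aqueous first makes room, provided your protocol covers it.

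Before next week, practice on cadaver eyes until about ten in a row are clean, then have someone watch your first live one. Record reflux, bleeding and lens contact for every eye, and exclude nicked lenses, since lens injury itself promotes ganglion cell survival and regeneration.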